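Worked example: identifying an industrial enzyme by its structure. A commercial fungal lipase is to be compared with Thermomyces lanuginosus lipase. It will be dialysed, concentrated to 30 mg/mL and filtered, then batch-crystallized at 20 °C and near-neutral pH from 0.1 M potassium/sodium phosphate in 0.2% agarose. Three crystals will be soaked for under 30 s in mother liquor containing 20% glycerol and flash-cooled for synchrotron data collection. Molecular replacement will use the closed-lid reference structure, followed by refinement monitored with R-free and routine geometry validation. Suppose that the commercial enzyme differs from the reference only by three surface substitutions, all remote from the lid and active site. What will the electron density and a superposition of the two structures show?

Consider what your lipase experiences along the way. Dialysis removes small formulation additives and leaves it in water, where its lid preferentially covers the hydrophobic active site. Concentration gives it more neighbours, but neither dilute phosphate nor hydrophilic agarose offers the lipid interface that favours opening. Surfactant surviving dialysis could hold the lid open, but it would have to occupy a substantial share of roughly millimolar protein, and nothing you describe suggests that.

The molecule then spends hours to days in phosphate as it joins the lattice. Could that impose a reagent-specific structure? A phosphate might settle beside a basic surface residue or bridge a crystal contact, changing a few side chains or even the packing. To confuse the identification, though, it would have to rearrange a stable, disulfide-braced fold, which is implausible at 0.1 M and neutral pH. An extra tetrahedral density peak is the most you are likely to see.

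Finally, it meets 20% glycerol for under 30 seconds while held by its lattice neighbours, and is then frozen. Glycerol may replace a few waters and cooling will shrink the cell slightly, but neither is likely to swing the lid. The molecule reaching the beam should still be in its resting state.

You should therefore get a clear molecular replacement solution and an essentially identical α/β-hydrolase backbone, with a Cα RMSD of roughly 0.3 to 0.5 Å. The Ser146, Asp201 and His258 triad should overlay, and the lid should be closed, which an omit map can confirm. Given adequate resolution, the three substitutions will appear as local positive or negative difference density that clears when you build the correct side chains. A disordered side chain or a near-isosteric swap such as Asp to Asn may need mass spectrometry to assign. The structure will identify your enzyme as Thermomyces lanuginosus lipase with minor surface variations.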